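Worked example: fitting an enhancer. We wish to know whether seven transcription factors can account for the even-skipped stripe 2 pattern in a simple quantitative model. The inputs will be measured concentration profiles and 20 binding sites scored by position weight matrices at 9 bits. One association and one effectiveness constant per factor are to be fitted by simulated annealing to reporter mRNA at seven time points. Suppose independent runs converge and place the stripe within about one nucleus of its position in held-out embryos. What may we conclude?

I first ask what the fit is being asked to establish. The question is whether these seven factors can account for the stripe, which is a claim of sufficiency within a model.

The predicted sites could differ from the real ones, since a 9-bit cutoff may miss weak sites and admit unused ones. Those errors would not necessarily cancel, and the fitted constants could absorb them. But to undermine sufficiency, they would have to be responsible for the stripe itself. That seems unlikely when the broad logic, activation by Bicoid and Hunchback with borders set by Giant and Krüppel, rests on multiple sites. Any loss of positional accuracy is already included in the one-nucleus error, so this mainly limits my interpretation of individual sites and constants.

Next I ask how the held-out embryos differ from the training embryos. Presumably they share the genotype, reporter, staining and alignment, so any systematic offset would be present in both. They show that the fit generalizes across embryos, but they present nearly the same inputs and cannot distinguish between mechanisms that give the same normal stripe. Likewise, convergence shows that the optimizer reliably finds a good solution, without making its 14 constants true biochemical values.

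I conclude that the seven factors and 20 predicted sites are sufficient, in this model, to reproduce stripe 2's position to about one nucleus over the period measured. To claim that each factor is necessary or that the mechanism is right, I would freeze the parameters and predict site mutations or altered factor distributions.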